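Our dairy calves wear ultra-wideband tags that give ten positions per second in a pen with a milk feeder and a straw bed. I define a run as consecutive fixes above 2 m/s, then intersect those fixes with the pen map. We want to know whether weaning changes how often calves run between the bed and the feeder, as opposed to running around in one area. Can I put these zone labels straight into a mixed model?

Relabel them with the neighboring fixes first. A calf can gallop off the straw and trot up to the feeder below your cutoff, leaving a journey recorded as "bed only." If weaning changes pace, it could falsely appear to change routes.

Intersect the map with everything from onset minus 1 s to offset plus 1 s, scoring bed, feeder, both or neither. Calves may need longer, so see when run-aligned speed returns to baseline, and try half and double your margin. Model both label sets, and draw conclusions about travel from the extended ones.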